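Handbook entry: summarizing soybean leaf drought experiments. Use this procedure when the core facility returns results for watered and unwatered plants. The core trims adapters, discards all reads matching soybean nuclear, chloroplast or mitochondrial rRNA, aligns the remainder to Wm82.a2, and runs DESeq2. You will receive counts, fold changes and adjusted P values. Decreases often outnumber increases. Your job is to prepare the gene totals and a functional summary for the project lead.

A hasty summary might wrongly dismiss the excess decreases as ribosomal DNA models. Those Wm82.a2 entries can fall as a block when unequal amounts of rRNA reach the counting step, but the core has already discarded those reads.

1. Apply the usual adjusted P and fold-change cutoffs, because the counts need no further rRNA correction.
2. Report both totals as they stand, since a drought response need not be symmetrical.
3. Test functional enrichment separately for each direction, using expressed genes as the background because only those could have been detected.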